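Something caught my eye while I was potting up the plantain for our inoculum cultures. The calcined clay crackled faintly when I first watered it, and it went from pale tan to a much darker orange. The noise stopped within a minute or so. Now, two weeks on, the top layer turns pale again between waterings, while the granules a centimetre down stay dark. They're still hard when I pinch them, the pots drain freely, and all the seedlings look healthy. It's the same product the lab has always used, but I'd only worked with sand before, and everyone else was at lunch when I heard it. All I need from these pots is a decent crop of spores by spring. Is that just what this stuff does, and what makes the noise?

Yes, that's all normal for calcined clay. The granules are full of tiny pores, and the crackle is air escaping in little bubbles as water is drawn in. It stops once they're wet. They darken because wet pores scatter less light, and the top turns pale again simply because it dries first.

With hard granules, free drainage and healthy seedlings, you have nothing to fix. For a good spore crop by spring:

1. Water when the granules a centimetre or two down start to lighten, or the pot feels light. The surface colour will tempt you to water too early.
2. Feed about weekly with a low-phosphorus solution, such as half-strength Hoagland's with a tenth of the usual phosphate, since generous phosphorus suppresses colonisation.
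3. Give them 14 to 16 hours of good light through winter, and space the pots so that splashes can't carry spores between cultures.
4. Stain a few roots at six to eight weeks to confirm colonisation, while there's still time to restart a failed pot.
5. At about four months, wet-sieve a small core. If spores are plentiful, let the pots dry for two weeks before harvesting, and otherwise give them another month.

Store the dry clay and chopped roots together somewhere cool, as both serve as inoculum.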